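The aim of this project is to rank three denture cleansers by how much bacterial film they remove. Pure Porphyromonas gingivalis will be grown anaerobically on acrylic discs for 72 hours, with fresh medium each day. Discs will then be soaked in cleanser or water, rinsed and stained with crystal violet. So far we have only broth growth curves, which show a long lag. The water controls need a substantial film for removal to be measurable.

Our provisional starting A600 will be 0.01. Shortening the lag with extra cells could cost us the control film, since dense P. gingivalis inocula can form poor biofilms on plastic coverslips while 0.01 withstands daily medium changes. Evidence for this is limited, and acrylic may behave differently. Before testing cleansers, we will compare 0.003, 0.01, 0.03, 0.1 and 0.3 using three independent cultures. We will select by dye retained after rinsing, minus that on a medium-only disc. Should films later be sparse under cloudy broth, we will try diluting further first.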